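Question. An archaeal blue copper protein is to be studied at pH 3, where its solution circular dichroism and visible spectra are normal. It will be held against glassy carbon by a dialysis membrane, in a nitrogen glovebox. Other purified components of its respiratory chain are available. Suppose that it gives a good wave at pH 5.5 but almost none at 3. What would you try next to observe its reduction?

Model answer. Loss into the bulk buffer is excluded by the membrane. The telling feature is that the protein is sound when dissolved but fails at an interface. Adsorption can make an otherwise tolerable acidity damaging, probably by favouring an altered structure.

Glassy carbon may be doing that here. Further trials on the same film could then all fail, wrongly suggesting that the protein cannot transfer electrons in acid.

Such inactivation can be permanent despite solution stability. Return to pH 5.5 and try added salt, say 200 mM NaCl. Persistent loss implicates the surface, so discard the film and locate this pairing's limit with fresh films, small pH steps and a constant-pH control. Below that limit, try preincubating with an equimolar redox partner that tolerates the electrode. Trap both and scan slowly, around 2 mV/s. A true mediated peak should be absent with either protein alone, a non-partner or a redox-inactive variant. Report it as evidence of reduction, without treating its position as a midpoint.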